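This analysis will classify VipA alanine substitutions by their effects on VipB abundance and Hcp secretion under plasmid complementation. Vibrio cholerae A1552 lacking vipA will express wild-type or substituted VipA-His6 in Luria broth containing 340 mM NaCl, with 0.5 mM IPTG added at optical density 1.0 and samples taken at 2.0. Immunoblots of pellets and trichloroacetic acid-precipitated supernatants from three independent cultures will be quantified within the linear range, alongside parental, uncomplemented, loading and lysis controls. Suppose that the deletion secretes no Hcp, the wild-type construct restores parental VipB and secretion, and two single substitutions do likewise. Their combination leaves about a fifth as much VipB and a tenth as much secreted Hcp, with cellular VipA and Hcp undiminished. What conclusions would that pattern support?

The controls will be read first. Loss of Hcp secretion in the deletion, with restoration of both secretion and VipB by the wild-type construct, shows that the defect is due to missing VipA and that the plasmid supplies enough functional protein. The lysis control allows supernatant Hcp to be read as secretion.

The same comparison addresses whether the His6 tag makes VipA unrepresentative. To account for the pattern, the tag would have to compromise VipA appreciably, yet the tagged wild type matches the untagged parent on both readouts, as do both tagged single variants. Every construct carries the same tag, and the defect appears only when the substitutions are combined. It will therefore be attributed to the substitutions.

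Undiminished cellular VipA excludes a shortage of the variant protein, and undiminished cellular Hcp excludes a shortage of substrate. If the single substitutions each leave activity near 100%, independent effects would predict a nearly normal double variant. Falls of about fivefold in VipB and tenfold in secreted Hcp are far beyond that expectation. Because VipB depends on its partner VipA for stability, the simplest explanation is that either substitution leaves enough binding to protect VipB, whereas both together do not. Less VipB would then limit sheath assembly. These blots do not measure binding or turnover directly, and the gap between a fifth and a tenth does not establish a separate secretion defect, since secretion need not scale linearly with VipB.

Each single substitution will be classified as tolerated under these conditions, and the combination as a severe but partial loss of function. The pattern supports overlapping contributions of the two residues to maintaining VipB and supporting Hcp secretion, most plausibly through the VipA–VipB interaction.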